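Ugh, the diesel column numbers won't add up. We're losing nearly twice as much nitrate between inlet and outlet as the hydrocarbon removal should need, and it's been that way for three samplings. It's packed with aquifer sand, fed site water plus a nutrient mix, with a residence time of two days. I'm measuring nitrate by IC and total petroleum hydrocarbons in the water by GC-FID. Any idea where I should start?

My best bet is that the column is oxidizing more than your aqueous TPH shows, but look at your existing IC traces for nitrite first, since that costs nothing.

1. Check the conversion. Full oxidation with denitrification needs about 5 mg nitrate, or 1.2 mg nitrate-N, per mg hydrocarbon. Stopping at nitrite takes 2.5 times as much, so substantial outlet nitrite could explain the gap.

2. Count any diesel held on the sand. Sorbed or residual fuel can degrade without appearing in the inlet to outlet difference. Compare inorganic carbon at both ends, and measure sand TPH when you can.

3. Look for other donors in the feed. Site water organics and nutrient ingredients such as citrate, yeast extract and possibly vitamins can support nitrate reduction by organisms that never touch the diesel, and they largely escape TPH analysis. Measure dissolved organic carbon at both ends, and sample right at the inlet in case nitrate is disappearing in the reservoir.

4. Check for reduced minerals. Rising outlet sulfate suggests that iron sulfides are consuming nitrate.

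Inorganic carbon production of roughly 0.8 to 1.25 mol per mol of nitrate denitrified supports organic donors, although carbonate reactions can blur this. If it's still unclear, run the same feed through clean aquifer sand without added diesel and subtract that background demand.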